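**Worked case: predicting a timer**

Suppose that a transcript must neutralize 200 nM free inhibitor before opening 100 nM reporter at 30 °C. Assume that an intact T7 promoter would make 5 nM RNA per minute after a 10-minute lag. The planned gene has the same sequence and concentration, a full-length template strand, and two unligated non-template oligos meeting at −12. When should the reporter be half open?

The calculation tempts us to borrow a rate from continuous DNA for a site with a broken backbone. An enzyme's tolerance of such a break can depend on the strand, and cannot be read from the sequence.

With steady transcription and fast one-to-one binding, the time is lag + (free inhibitor + half the reporter) / rate. The borrowed rate gives 10 + 250/5, or 60 minutes. This will be too early, and the delay could be mistaken for failed annealing.

A non-template nick at −12 slows T7 transcription roughly twofold, possibly by weakening binding, whereas a template nick costs little. Starting from 2.5 nM per minute, expect about 110 minutes, or longer if the lag also grows. To get near 60 minutes, make the non-template strand continuous and move the nick to the template strand.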